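A malaria researcher would naturally assume that plasma won't affect fosmidomycin, since the drug barely binds plasma proteins. But plasma supplies a substitute for lipids whose synthesis the drug blocks, so the parasites tolerate higher doses.

A biochemist meets something similar in vinculin, a protein fastened shut at two places. Undo either fastening, and it still won't form droplets with its partner talin. Each time, a spare mechanism keeps the result in place and disguises the importance of the one attacked.

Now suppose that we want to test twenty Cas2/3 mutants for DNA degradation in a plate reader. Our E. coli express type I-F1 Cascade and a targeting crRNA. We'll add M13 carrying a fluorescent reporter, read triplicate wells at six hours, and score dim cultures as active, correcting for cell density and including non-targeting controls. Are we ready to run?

Again we disable one mechanism and look only at the end result. Cutting is our lipid synthesis, or our first fastening, and Cascade binding is the spare. Dead mutants could give dim wells and be scored as active. Unlike plasma lipids, though, this spare can't be stripped out, because cutting depends on it.

So we aren't ready. Cascade alone can suppress M13 plaques, making equal protection no evidence of Cas2/3 activity. We should suspect the same for fluorescence, and wells lacking Cas2/3 would tell us. To test degradation, transform each strain with a multicopy target plasmid and, separately, a non-target one. Take non-target over target colonies per microgram in three independent experiments. Cascade interferes partly even there, so run it alone beside wild type, and credit each mutant only with what exceeds the Cascade-only score.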